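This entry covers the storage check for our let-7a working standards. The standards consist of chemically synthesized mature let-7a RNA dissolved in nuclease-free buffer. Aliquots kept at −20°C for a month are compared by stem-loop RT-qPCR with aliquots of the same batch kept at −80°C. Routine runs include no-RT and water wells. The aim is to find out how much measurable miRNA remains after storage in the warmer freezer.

Extracts containing precursor-encoding DNA need DNase, because that DNA can inflate stem-loop readings while no-RT wells stay clean. These standards contain only synthetic RNA and buffer, so proceed without digestion.

1. Reverse transcribe equal volumes from both freezers together, because separate runs add variation.
2. Amplify in triplicate beside a dilution series, to confirm linearity and near-perfect efficiency.
3. Check that the blanks are negative, to catch reagent contamination.
4. Report the fraction remaining as 2^(Ct at −80°C − Ct at −20°C), since each extra cycle represents a halving of the RNA.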